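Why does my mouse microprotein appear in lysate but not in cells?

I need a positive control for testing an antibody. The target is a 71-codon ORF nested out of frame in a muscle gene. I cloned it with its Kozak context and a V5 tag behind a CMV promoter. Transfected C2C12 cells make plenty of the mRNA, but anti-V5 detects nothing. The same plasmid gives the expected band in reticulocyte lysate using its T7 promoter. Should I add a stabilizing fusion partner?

Calling the protein unstable could mean blaming degradation for something your cells barely make. Ribosomes can scan past an internal ORF's start when only its Kozak context is retained. Native sequence farther upstream can promote expression enough to outweigh the upstream AUGs it brings.

Your lysate band is a useful size marker, but it cannot exclude this. A native leader's advantage can be clear with plasmids, smaller with transfected mRNA, and reversed in extracts. The first two steps below matter most.

1. Keep your current construct and build two more. One should include all native sequence from the muscle transcript's 5′ end through your ORF. The other should be identical except that its upstream AUGs are mutated. The latter is your best prospect for a strong positive control, because those AUGs still repress within a given leader.
2. Transfect all three as plasmids into C2C12 cells and measure protein and mRNA. More protein at similar mRNA levels implicates the leader.
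3. To check for skipping, tag the product of a downstream AUG in another frame. Less microprotein with more downstream product, at similar mRNA levels, suggests a bypassed start. Keep the 3′ sequences identical across this comparison, since they can affect expression too.
4. See whether expression survives removal of the upstream AUGs. If so, it does not require reinitiation.
5. To distinguish sequence from length, try an unrelated, AUG-free leader of matched length and GC content, followed by progressive 5′ deletions of the native one.
6. Mutate the microprotein's own start codon and confirm that the band disappears before using it to judge your antibody.

The evidence comes from one human gene, the mechanism is unknown, and many small ORFs express well alone. These constructs will show whether it applies to your mouse gene. If all remain blank, investigate stability next.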